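A medicated gel film is meant to release its drug into saliva. Yet packing a slowly disintegrating film with more nanoparticles of a poorly soluble drug can reduce the total released, probably because dissolved drug builds up and precipitates before it can escape.

A protein nanopore identifies pollutant peptides by how each interrupts an electric current. Too much peptide causes lingering blockages and fewer readable events, possibly because molecules stick or enter in succession. The mechanisms may differ, but in both cases heavier loading lowers useful output.

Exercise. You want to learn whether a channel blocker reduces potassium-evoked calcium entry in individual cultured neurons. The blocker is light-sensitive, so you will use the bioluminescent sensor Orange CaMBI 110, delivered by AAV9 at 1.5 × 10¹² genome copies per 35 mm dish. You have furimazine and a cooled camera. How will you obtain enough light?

Solution. The obvious route is to accumulate more material, but crowding can put material into an unusable state. Here the neuron is the loaded film, and its load grows daily. Overshooting would flatten even the control responses, hiding any effect of the blocker. Unlike the peptide sample, the neuron's contents cannot simply be diluted afterwards.

Excess Orange CaMBI 110 forms puncta, leaving cells fluorescent but weakly bioluminescent and unresponsive. Plan for day 4 after transduction, since aggregation can be extensive by day 5. That timing is thinly documented, so check at high magnification from day 3, and reject punctate cells before examining traces. Get your light by collecting it efficiently: use 100 µM furimazine, a high-aperture 40× objective, no emission filter, 2×2 binning and 2-second exposures.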